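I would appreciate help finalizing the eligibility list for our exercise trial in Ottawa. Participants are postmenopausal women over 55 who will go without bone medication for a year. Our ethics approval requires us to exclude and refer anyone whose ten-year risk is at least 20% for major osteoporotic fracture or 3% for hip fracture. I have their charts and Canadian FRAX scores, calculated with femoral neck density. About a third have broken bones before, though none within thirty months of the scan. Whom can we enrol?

Scores like yours are produced by reducing a whole fracture history to one yes-or-no answer and combining it with bone density and other risk factors. A woman with three old fractures therefore gets the same entry as a woman with one. Canadian FRAX comes out too low after multiple or clinical vertebral fractures, so you could enrol women you are meant to refer.

First, return to the charts. Count distinct low-trauma fractures that were diagnosed clinically, disregarding those of the skull, neck, hands, ankles and feet. Record vertebral fractures in their own column. Any two qualifying fractures count as multiple, even if neither involved the hip or spine.

Second, verify that every woman with a qualifying fracture was scored with prior fracture set to yes.

Third, revise the scores, as this is what changes your list. For multiple fractures, take 1.3 times the major fracture probability and 1.7 times the hip probability. Do not apply another 1.3 if one was vertebral. For a single clinical vertebral fracture, take 1.3 times the major fracture probability and retain the hip value. Retain both values for everybody else, including women whose only fracture was at the hip.

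Fourth, apply your exclusion limits. Suppose three candidates each score 15% and 2.4%. The one with old forearm and humerus fractures becomes 19.5% and 4.1%, so she is referred. The one with a single clinical vertebral fracture becomes 19.5% and 2.4%, and narrowly qualifies. The one with a single hip fracture keeps her scores. Have your physician review those last two anyway, since such fractures can warrant treatment regardless of score.

Finally, document the rule for your ethics board and save both sets of scores to see whose eligibility depends on it. The factors have only internal validation, the 1.7 is imprecise, and they may overshoot for exactly two fractures. They are not established for symptomless vertebral fractures found only on imaging.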